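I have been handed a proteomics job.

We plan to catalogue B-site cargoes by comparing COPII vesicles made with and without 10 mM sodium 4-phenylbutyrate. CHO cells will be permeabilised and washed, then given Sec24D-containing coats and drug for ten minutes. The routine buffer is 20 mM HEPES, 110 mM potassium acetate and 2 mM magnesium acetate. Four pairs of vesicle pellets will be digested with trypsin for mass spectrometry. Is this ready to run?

Most people would worry that the drug changes gene expression, but it only meets washed, permeabilised cells for ten minutes, so I can set that aside.

What holds my attention is a component present in every tube at about eleven times the drug's concentration. Something that binds badly can still win by numbers. I remember that a mild detergent, included just to keep a protein dissolved, can make it unfold at a lower temperature, probably by coating its exposed greasy patches.

For me, that component is acetate. Crystals show it on the B-site arginines, which recognise the carboxylates of both export signals and 4-phenylbutyrate. Its effect on budding is unmeasured, but it probably reduces capture in the untreated vesicles and blunts the drug. The ratios would drift towards one, and real cargoes could drop off my list.

So I will change the buffer first, to 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Permeabilisation can stay in acetate, provided that the final wash and resuspension use chloride. I will exchange the coat stocks into chloride and add 10 mM NaCl to untreated samples. Before submitting any pellets, I will check by blot that the drug roughly halves p24 packaging.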